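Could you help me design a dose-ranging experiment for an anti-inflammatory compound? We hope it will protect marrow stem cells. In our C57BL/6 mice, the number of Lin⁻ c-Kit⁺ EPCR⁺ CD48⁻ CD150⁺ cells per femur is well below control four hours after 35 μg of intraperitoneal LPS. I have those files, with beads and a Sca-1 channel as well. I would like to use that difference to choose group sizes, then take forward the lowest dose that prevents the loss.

First establish whether there is any loss to prevent. EPCR, also called CD201, is strongly downregulated at your harvest time, so stem cells slip out of your gate while remaining in the bone. You could end up choosing a dose that only preserves staining.

1. Reopen the files and take live singlets through Lin⁻, c-Kit⁺ Sca-1⁺ and CD48⁻ CD150⁺, stopping there for all mice.
2. Multiply the ratio of those events to bead events by the beads added, and divide by the share of the femur stained.
3. Tabulate EPCR brightness and both EPCR subsets separately, using a fluorescence-minus-one cutoff.
4. Compare the totals. I expect them to match, but this rests on little evidence, so also inspect Sca-1 and c-Kit for shifts.

If they match, do not size the experiment around cell rescue. You could test EPCR retention as an endpoint under that name, using its own variance to set group sizes. Pilot a 24-hour harvest too, when EPCR should recover unaided, bearing in mind that Sca-1 induction may inflate later counts. Showing that the compound protects stem cell function will take transplantation.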